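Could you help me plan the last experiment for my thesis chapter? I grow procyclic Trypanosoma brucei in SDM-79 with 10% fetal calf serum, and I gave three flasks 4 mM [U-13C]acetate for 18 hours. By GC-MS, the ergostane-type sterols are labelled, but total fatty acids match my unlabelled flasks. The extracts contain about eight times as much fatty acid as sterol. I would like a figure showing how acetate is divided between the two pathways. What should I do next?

Most people would first compare enrichments and award all the acetate to sterols. However, your eightfold larger fatty acid pool, which serum helps fill, would show roughly an eighth of the excess for equal incorporation. Natural 13C background could hide that.

Incubate 10^8 cells for 16 hours in 5 ml containing 4 mM acetate and 10 µCi of [1-14C]acetate, whose natural background is negligible. Extract, transesterify, separate both classes by thin-layer chromatography and count them. Divide band dpm by dpm per nmol of total acetate, then plot incorporation per hour per 10^8 cells.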